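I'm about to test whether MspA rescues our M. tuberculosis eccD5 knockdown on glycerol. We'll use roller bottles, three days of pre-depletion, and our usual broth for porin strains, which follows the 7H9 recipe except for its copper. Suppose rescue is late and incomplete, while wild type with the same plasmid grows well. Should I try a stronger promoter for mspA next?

Your intervention could be helping and harming the same cells. A less selective barrier improves access to nutrients, but also increases exposure to everything else that fits through, and a mutant may tolerate that less well than its parent.

With MspA in an ESX-5 knockdown, the harm probably comes from incoming metals that the cells cannot detoxify. Weak rescue would then look like too little porin, and you could spend weeks recloning without touching the problem. The thriving wild type would tell you little, because it tolerates MspA even in complete 7H9.

Try removing zinc first. Your broth still has about 3.5 µM, which inhibits the porin-bearing conditional strain without any help from copper. Make the base with no copper, zinc or iron, add 0.5% glycerol and 0.01% tyloxapol, and leave out albumin and Tween. Everything will grow more slowly, so rerun all the controls in it. Iron is tolerated, and can return as 40 mg/L ferric ammonium citrate if needed. In parallel bottles, restore 1 mg/L zinc sulfate hydrate. If zinc is responsible, that should bring back the delay, possibly even without repression. Judge rescue from the bottles given neither copper nor zinc.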